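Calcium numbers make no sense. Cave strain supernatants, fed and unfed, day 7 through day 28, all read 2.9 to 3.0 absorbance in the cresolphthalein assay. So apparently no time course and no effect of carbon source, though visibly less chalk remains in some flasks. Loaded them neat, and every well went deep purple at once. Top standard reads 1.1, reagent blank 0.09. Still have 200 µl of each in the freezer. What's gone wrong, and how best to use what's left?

The assay is saturated. Your readings are far above the top standard, so any differences are hidden, and the samples just need diluting.

Thaw and mix well, since calcium can precipitate on freezing. Take 10 µl each from an early unfed and a late fed sample, and try 1:10, 1:50 and 1:250. Make the first dilution in 10 mM HCl to redissolve fine precipitate, and match the acid in your standards. If chalk was carried over at harvest, acid will inflate the result.

Then run everything in duplicate at whichever dilutions land mid-curve, using clean plasticware. Include sterile chalk medium if available, as chalk alone releases calcium. Two dilutions should agree after back-calculation. If they don't, dilute further or send an aliquot for ICP-OES.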